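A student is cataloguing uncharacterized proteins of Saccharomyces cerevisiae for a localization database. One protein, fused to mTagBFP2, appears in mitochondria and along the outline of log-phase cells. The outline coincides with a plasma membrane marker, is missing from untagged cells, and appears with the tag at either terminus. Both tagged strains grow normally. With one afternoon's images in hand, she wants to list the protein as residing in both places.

**Question 1. Do her controls justify listing the plasma membrane?**

They do not. In budding yeast, mTagBFP2 can itself give internal proteins a false surface signal. Untagged cells rule out autofluorescence, and the marker establishes position without explaining it. Both fusions carry the same suspect fluorophore, and cells can grow well with a misplaced protein.

**Question 2. Which experiment should decide the entry?**

She should build a GFP version with identical promoter, linker, terminus and copy number, then image it beside the blue version on three or more days, recording each day's fraction of outlined cells. Separate days matter because the false signal can appear in one session and vanish in the next. A reproducible outline with both tags supports a surface location, whereas an outline confined to mTagBFP2 is probably an artifact.

**Question 3. What can she record meanwhile?**

She can mention the outline as a suspected tag effect. It could still be real, since the warning rests on qualitative observations and its frequency is unknown. The internal signal may well be usable once checked against a mitochondrial marker.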